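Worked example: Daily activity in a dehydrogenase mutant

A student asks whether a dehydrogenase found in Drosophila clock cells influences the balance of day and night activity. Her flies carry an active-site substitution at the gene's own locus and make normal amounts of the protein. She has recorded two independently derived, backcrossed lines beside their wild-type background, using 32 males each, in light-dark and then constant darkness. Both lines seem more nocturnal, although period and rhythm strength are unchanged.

Choose controls by asking what differs between the animals. When tim-Gal4 drives a transgene, the flies bear the burden of making extra protein, and even an irrelevant product can alter day/night activity without disturbing free-running rhythms. Such experiments need unrelated proteins expressed from the same driver.

Here the enzyme comes from its native locus in normal amounts. There is no added production to control for, so the matched wild type is the right comparison, and the student can analyze the recordings she has.

For every fly, find mean daytime activity, D, and mean nighttime activity, N, and calculate (D − N)/(D + N). Treat light-dark and constant darkness separately, using subjective day and night for the latter. Compare the three genotypes by ANOVA followed by Tukey's test. Examine D and N individually as well, because a lower index may mean quieter days, busier nights or both.

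If both lines differ from wild type in the same direction, she can conclude that the substitution changes how activity is divided across the day.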